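Does watching a nature film count as doing nothing? Psychologists use one as a control when they induce detachment by mirror gazing. But solitary viewing in a dim room also leaves people somewhat detached, perhaps because they become passively immersed. Two groups can look alike because both have changed.

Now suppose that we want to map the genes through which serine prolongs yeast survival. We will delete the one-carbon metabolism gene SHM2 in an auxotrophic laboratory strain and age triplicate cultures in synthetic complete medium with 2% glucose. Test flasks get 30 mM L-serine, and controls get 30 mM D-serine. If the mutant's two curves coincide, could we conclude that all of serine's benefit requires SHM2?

Notice that nothing here is left alone. When both arms are interventions, a tie can mean that neither works or that both do. D-serine is our film, and L-serine our mirror. Both might still help the mutant, and we would wrongly announce that the benefit had vanished.

We have grounds for concern. On evidence from a single strain, D-serine does nothing detectable at 5 mM but gives a partial extension at 10–30 mM. It can't replace L-serine as food, and at 10 mM it leaves the medium's pH unchanged, so those checks would falsely reassure you. Its mechanism is unknown.

So give the parent and the mutant their own untreated baselines, since a deletion can itself alter lifespan. Test both isomers at 5 mM, where only L-serine should help the parent, and repeat at 10 and 30 mM. Confirm that glucose restriction still extends the mutant's life, and state the gene's requirement separately for each dose.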